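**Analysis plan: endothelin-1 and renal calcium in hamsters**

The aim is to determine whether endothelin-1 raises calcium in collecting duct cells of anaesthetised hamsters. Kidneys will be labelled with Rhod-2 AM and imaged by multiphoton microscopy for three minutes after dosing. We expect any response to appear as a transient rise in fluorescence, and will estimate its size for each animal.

A quick reading could mistake unlabelled ducts for insensitive ones, or ongoing activity for an endothelin response. In mice, subcapsular dye barely marks these ducts, even with sulfinpyrazone, and some successfully loaded cells show spontaneous peaks of around threefold.

Hamsters may differ, so we will first try micropuncture delivery (10 µM, 5–10 nl/min, 15–20 minutes), verify duct labelling and record through a vehicle injection. Only labelled ducts will enter the analysis, each with three minutes of pre-dose data. We will conclude that endothelin-1 acts only if per-animal changes in peak size or frequency exceed those with vehicle.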